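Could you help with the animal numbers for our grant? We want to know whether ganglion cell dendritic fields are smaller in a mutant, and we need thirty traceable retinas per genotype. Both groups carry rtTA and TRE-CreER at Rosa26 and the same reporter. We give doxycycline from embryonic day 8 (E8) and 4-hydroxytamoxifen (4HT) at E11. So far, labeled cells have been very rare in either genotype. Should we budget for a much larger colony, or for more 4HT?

Fix the doxycycline timing before calculating either budget. Your Tet promoter stays idle until E8, by which time it has probably lost most of its inducibility. Epigenetic silencing is the suspected cause. Extra 4HT will not compensate, and scaling up the present yield would waste animals.

First, run a pilot in both genotypes with doxycycline starting at E3, counted from the plug. Try 1 mg/mL in water through E12, and titrate a single intraperitoneal 4HT injection at E11. The E2–E4 window is only coarsely defined, so include positive controls given doxycycline from conception plus 4HT. Also include doxycycline-only litters. If these show labeling, lower the concentration or start at E4.

Next, choose the regimen giving the most retinas with separable arbors, and estimate that usable fraction, p, for each genotype. Budget at least 30/p retinas per group. If p is 0.5, that means sixty, with additional breeding to cover unwanted genotypes.

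Finally, spread collection across several litters and account for animal and litter when comparing dendritic areas, since cells from one mouse are not independent replicates.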